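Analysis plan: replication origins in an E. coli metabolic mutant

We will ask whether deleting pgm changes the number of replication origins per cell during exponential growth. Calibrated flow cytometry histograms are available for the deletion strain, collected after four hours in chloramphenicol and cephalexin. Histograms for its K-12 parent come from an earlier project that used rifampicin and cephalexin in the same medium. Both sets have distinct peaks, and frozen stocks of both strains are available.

The existing sets will not be compared, because strain is confounded with drug. Chloramphenicol arrests translation rapidly but permits initiation for longer than rifampicin. The additional rounds finish and form distinct peaks, so the drug alone could make the mutant appear to have around a quarter more origins.

For the primary analysis, both strains will be regrown to exponential phase and given rifampicin (300 µg/ml) together with cephalexin (36 µg/ml). Incubation will last about four hours, with successive samples confirming a stable histogram. The outcome will be Σ n·f(n), with f(n) denoting the proportion of cells containing n chromosomes. Unresolved histograms will not be converted to origin counts.

Evidence for the drug effect is inconsistent across laboratories, so we will measure it locally. Half of each culture will instead receive chloramphenicol (200 µg/ml) with cephalexin, and we will report the ratio of means for each strain.

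The archived mutant values will be labelled "chromosomes per cell after chloramphenicol runout". Provided division was blocked and replication finished, they will serve as upper bounds, without any fixed correction.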